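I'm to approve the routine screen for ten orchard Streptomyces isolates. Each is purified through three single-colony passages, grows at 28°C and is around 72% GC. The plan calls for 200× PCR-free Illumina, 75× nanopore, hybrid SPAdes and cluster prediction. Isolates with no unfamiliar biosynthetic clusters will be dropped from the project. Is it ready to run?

Mixed cultures would be most people's first concern, but three colony passages deal with that. What holds my attention is that we discard things for giving no signal, after a step that may treat sequences unequally. Anything consistently disadvantaged there will resemble something that was never present. I remember that in reptile blood, PCR can amplify one parasite so preferentially that a second leaves no mark on the trace.

Where would that happen for us? SPAdes makes its graph from Illumina reads, and the nanopore reads mainly sort out the connections. Regions missing from that graph, probably through library bias, can stay missing. Our counts would run low, and I might throw out our most interesting isolate.

So the plan needs amending, because at extreme GC even deep PCR-free data can give hybrids lacking entire clusters. Labs report mixed results, which means checking our own strains. I'll assemble each long-read set independently, polish with the short reads, and annotate both versions, matching clusters by nucleotide alignment. Where they disagree, I'll look for raw long-read coverage throughout the cluster before dropping the isolate.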